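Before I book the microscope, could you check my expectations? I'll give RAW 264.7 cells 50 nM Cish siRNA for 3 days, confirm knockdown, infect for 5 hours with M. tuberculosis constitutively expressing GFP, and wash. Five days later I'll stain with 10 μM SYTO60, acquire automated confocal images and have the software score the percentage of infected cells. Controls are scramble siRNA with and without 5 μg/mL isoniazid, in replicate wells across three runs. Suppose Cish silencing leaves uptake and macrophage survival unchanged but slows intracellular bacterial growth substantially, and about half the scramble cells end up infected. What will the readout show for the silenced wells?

The main thing to consider is that percentage infected is a yes-or-no score, so a cell with three bacilli counts the same as one with thirty. If the cells never divided, the bacteria never spread and every bacillus were detected, equal uptake would give equal percentages however much growth slowed.

Your five-day culture is unlikely to behave that way. RAW 264.7 cells keep dividing, roughly daily or faster until crowded, which is comparable to or quicker than the bacteria. Slowly growing bacilli are diluted among daughter cells, leaving more cells with none. Lower burdens also provide fewer bacilli to pass to neighbours and leave more cells below the detection threshold. All three effects connect slower growth to a lower infected fraction. With scramble at about half, you are also well clear of a ceiling that would hide the difference.

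GFP is not a direct measure of viability, since dead or arrested bacilli can remain fluorescent for a while. That would tend to shrink the difference rather than invent one. A false decrease would require silencing to dim the bacteria or alter segmentation enough to reclassify many cells, which is unlikely with constitutive GFP, a separate far-red cell stain and fixed analysis settings. Your isoniazid wells will show how far the score falls when growth is blocked.

I would expect the silenced wells to show fewer infected cells than scramble, below 50% and probably above the isoniazid wells, with similar total cell counts. The size of the drop cannot be predicted from these details and will not be proportional to the change in growth rate, so it may look modest beside the change in burden. Go ahead and book the microscope, and export bacterial area per infected cell and per well from the same images, since these will show the size of the growth effect more directly.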